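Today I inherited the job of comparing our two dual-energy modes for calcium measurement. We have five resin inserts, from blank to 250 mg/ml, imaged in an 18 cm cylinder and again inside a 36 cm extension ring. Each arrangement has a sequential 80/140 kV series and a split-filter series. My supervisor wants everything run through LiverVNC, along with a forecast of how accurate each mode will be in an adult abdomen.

These data arise from two spectra hardening as they cross the phantom, so calcium's dual-energy ratio depends on both diameter and acquisition. I am tempted to assume that bigger means lower, but the ratio can climb in sequential mode while dropping with a split filter. My forecast must wait until I have fitted low-energy against high-energy HU for all four series.

LiverVNC's default beam-hardening correction assumes a head-sized iodine ratio and shifts it further than calcium needs. Recovery should be roughly (true ratio − 1)/(shifted ratio − 1). With the ring on, an upward shift would leave calcium behind and lose around 20% of the concentration in sequential mode. A downward shift could make the split-filter denominator vanish or change sign, pinning voxels at either end of the HU scale. Those expectations have narrow support, so I will check them against our inserts.

For the real analysis, I will disable that correction, give each series its own slope, select fat and resin as bases, and calibrate enhancement separately. Every subtracted insert should then resemble the blank.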